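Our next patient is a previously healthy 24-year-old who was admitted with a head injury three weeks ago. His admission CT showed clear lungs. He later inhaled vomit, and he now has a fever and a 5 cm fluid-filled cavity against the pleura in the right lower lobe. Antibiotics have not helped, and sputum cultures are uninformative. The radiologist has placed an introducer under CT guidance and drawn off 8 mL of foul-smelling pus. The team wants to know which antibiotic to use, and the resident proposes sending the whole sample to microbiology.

The resident is right. Think about when that decision would cost us something. If a lung lesion could be either cancer or infection, tissue cores can miss a tumor whose cells turn up in the aspirate. Sending all the fluid for culture then throws away a second chance at the diagnosis, so we fix part of it in formalin for a cell block.

But that requires a plausible tumor, and this young man's lungs were clear three weeks ago. A lung cancer does not grow from nothing to 5 cm in that time, whereas an abscess readily does after someone inhales vomit. Formalin would only kill the organisms we want to grow.

So send all the pus, promptly, sterile and unfixed. Ask for a Gram stain, aerobic and anaerobic cultures, and susceptibility testing. Use the laboratory's anaerobic transport container, and tell them which antibiotics he has received. Adjust treatment to the results, keep anaerobic cover, and follow the cavity until it resolves, as you would with any abscess.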